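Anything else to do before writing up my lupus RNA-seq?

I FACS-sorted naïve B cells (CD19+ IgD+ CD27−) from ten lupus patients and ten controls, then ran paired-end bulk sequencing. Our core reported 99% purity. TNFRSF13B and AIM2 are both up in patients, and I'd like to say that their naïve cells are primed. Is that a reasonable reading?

Look at the receptors in your reads first. Both genes are high in memory B cells, so extra IgD+ CD27− memory cells in patients could produce your result. The core's figure only shows that cells match the markers used to pick them.

Reconstruct heavy chains per donor with TRUST4 or MiXCR and align them to germline. You want essentially unmutated IgM/IgD. Heavily mutated IgM suggests memory, but an odd substitution doesn't. Avoid judging by raw reads, which a few plasmablasts can dominate. If patients have more memory-like sequences, rerun your model including that proportion, or confirm priming in single cells.

Your sort may well be fine. Healthy FACS fractions seem to be about 95% unmutated, although software gating of CITE-seq data can let in around 30% memory. The reason isn't known, and the evidence is thin and inconsistent, hence the check.

I wouldn't re-sort with added CD20, CD21 and CD24 gates unless you find contamination. They've only been tried computationally, never in lupus, and you'd lose plenty of cells without necessarily fixing the patient-control bias.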